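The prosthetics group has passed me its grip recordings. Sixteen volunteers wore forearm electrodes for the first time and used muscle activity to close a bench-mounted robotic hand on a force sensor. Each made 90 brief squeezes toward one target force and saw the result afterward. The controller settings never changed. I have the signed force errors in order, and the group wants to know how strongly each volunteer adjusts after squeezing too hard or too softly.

I should estimate each rate only from that volunteer's steady-state squeezes. These people first had to discover how much contraction produces how much force. That phase yields large errors of one sign, which would dominate a fit to all 90 and lower the rate according to how bad the first guess was.

To locate the steady state, I'll fit an intercept-only bisquare regression to the last ten errors and record the 95% interval width, 2·t(0.975, n−1)·SE, for n squeezes. I'll add one earlier squeeze at a time, refitting back to the first, and keep the narrowest window. Stable squeezes tend to tighten the interval, while learning squeezes widen it.

Inside that window I'll robustly fit e[t+1] − e[t] = b0 + b1·e[t] and report −b1, its interval and the squeezes used.

The rule rests mainly on simulations and always picks something, so I need plots showing flat errors near zero, and a similar rate from a slightly later start. Since pure noise gives about one, I'll also compare against shuffled errors from the window.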